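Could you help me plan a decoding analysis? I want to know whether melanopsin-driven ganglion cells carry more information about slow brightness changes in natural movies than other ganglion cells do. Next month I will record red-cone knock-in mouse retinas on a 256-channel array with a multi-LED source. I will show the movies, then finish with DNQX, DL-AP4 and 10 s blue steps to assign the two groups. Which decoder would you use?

Fix the labels first, because blockade could leave about two thirds of putative melanopsin cells in your comparison group. Before adding drugs, alternate 10 s cone-matched steps of high and low melanopsin excitation, both saturating rods. Flag units firing more to the high spectrum late or after offset (p < 0.0025), without a similar onset gain. Pool these with all your blockade responders, as the sets barely overlap. Then use cross-validated linear decoding on equally sized groups. This labeling has had mixed success elsewhere, so check it in melanopsin-knockout tissue.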